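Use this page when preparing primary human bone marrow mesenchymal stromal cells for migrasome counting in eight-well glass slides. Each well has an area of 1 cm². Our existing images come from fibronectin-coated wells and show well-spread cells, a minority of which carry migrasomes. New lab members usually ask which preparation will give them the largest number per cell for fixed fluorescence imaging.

Coat the glass with poly-L-lysine at 5 µg/cm². These cells generate migrasomes by edge retraction even when they do not migrate, so fibronectin's support for crawling does not make it the most productive surface. Poly-L-lysine probably secures fibres better.

1. Apply 0.2 mL at 25 µg/mL per well, which supplies the required 5 µg.
2. Add passage 3–5 cells in low-glucose DMEM with 10% fetal calf serum, widely spaced to prevent overlapping networks.
3. Fix in paraformaldehyde after about 24 hours, because longer culture risks detachment.
4. Reveal fibres with fluorescent wheat germ agglutinin, and spot-check with TSPAN4 to confirm identity.
5. Inspect every side of each cell, as networks may encircle it. Include triangular young migrasomes and round mature ones, and log loose ones separately.
6. Include fibronectin wells at 5 µg/cm², because the ranking has had little independent confirmation. Compare medians from over 50 cells per replicate in three separate experiments.

Choose fibronectin or laminin-411 instead when your question requires migration trails or a physiological matrix.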